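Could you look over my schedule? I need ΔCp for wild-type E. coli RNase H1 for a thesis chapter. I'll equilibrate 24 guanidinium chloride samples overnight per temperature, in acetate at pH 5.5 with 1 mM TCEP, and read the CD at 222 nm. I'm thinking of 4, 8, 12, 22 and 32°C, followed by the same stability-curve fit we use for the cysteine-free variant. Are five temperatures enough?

Add warmer ones, because three of your five lie where the wild type misbehaves. Under 15°C, its two-state ΔG stops declining and holds roughly steady. This requires C63, and reducing agent doesn't prevent it, so your cysteine-free variant would give you no warning. Fitting through those points reduces the curvature and hence ΔCp.

1. Run melts at 15, 18, 22, 27, 32 and 37°C. Keep replicate melts at 4, 8 and 12°C so you can see the plateau in your own preparation.
2. Extrapolate each melt to ΔG at zero denaturant.
3. Fit only the six warmer values to the Gibbs-Helmholtz equation, solving for the melting temperature, the enthalpy there and ΔCp.
4. Extend that curve into the cold and plot the other three values against it.
5. Refit with all nine.

The 15°C boundary is working practice whose accuracy has yet to be compared with a full-range fit, and it costs you some constraint on the curvature. Give the warm-range ΔCp as your thesis value, with the nine-temperature result and the cold measurements alongside.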